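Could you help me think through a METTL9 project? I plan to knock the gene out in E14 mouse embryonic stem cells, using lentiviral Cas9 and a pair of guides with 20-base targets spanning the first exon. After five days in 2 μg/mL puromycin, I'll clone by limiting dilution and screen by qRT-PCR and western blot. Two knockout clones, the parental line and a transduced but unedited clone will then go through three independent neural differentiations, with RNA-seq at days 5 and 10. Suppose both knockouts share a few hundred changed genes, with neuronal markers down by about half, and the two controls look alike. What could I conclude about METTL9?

Let's start with what else could make two knockouts agree. Both received the same guides, and lentiviral Cas9 stays active, so we should consider a shared off-target mutation. To explain the result, it would have to affect a gene needed for neural differentiation, probably on both alleles, in both knockouts, while sparing the transduced control. That control is imperfect, since it may have escaped editing through weak Cas9 activity. Still, with reasonably specific guides, this chain of events is much less likely than an effect of the gene we know we removed.

Next we can ask whether cloning or selection produced poor differentiators. Stem cell clones do vary, but two independently derived knockouts share the change, while a clone that underwent the same handling matches the parental line. That makes handling or chance an unlikely explanation.

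We should also consider whether removing the first exon leaves a shortened protein or disturbs a neighbouring gene. Downstream qRT-PCR, an antibody recognising a region beyond the deletion and the RNA-seq reads across the locus can address both, and nothing described points to either.

We can reasonably conclude that METTL9 is needed for normal, efficient neural differentiation of E14 cells under this protocol. Halved markers indicate a partial defect, which could mean fewer neurons or delayed maturation. The few hundred genes will include downstream effects and shifts in cell composition, so we cannot call them direct targets or attribute them specifically to methyltransferase activity. Re-expressing guide-resistant METTL9 would strengthen the conclusion, and a catalytically inactive version would test the mechanism.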